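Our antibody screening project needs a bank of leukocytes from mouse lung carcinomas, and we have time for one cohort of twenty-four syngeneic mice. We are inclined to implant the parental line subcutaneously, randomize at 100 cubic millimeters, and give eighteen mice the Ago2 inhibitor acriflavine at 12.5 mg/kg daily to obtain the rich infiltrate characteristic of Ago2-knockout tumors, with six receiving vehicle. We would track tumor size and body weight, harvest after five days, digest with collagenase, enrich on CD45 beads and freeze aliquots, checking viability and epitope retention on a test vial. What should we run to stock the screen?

We need plentiful leukocytes whose antibody binding we can read, so acriflavine has to earn its place. Five days of partial, systemic inhibition is quite different from a tumor that has lacked Ago2 since implantation. The drug also inhibits HIF and intercalates into DNA, so it could shrink the tumors, reduce myeloid recruitment and alter the very cells we want to bank. Findings on its effect on infiltration vary between labs, so a richer infiltrate is possible, but we cannot count on it.

More troubling, acriflavine is a bright fluorescent dye. It enters cells, binds nucleic acids and emits green to yellow light under violet or blue excitation. After daily dosing, leukocytes could carry it through washing and freezing into the screen, which will presumably use fluorescence. That could mask weak binders or mimic positives in the FITC channel and its neighbors, and uneven uptake would make correction awkward. We don't know how bright the cells would be, but our test vial would tell us only after three quarters of the cohort had been treated. Far-red detection might get around it, though we would be restricting the screen for a doubtful gain.

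The other materials worry us less. Collagenase can strip some epitopes and freezing will cost us granulocytes, but the test vial should show what survives. CD45 beads may partly block CD45 itself, which matters little unless that is a target. Untreated syngeneic lung tumors generally contain plenty of leukocytes, albeit often mostly myeloid, and more tumor mass is a more dependable route to more cells.

So we will leave out acriflavine and grow the parental tumors untreated in all twenty-four mice, harvesting at roughly 500 to 700 cubic millimeters, or earlier if ulceration or our welfare limits require it. Then we will digest, enrich, freeze and check the test vial as planned.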